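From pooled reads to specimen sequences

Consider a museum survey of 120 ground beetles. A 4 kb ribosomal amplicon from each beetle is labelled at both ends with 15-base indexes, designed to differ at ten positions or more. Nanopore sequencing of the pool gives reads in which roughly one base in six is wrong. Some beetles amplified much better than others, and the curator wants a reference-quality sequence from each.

Accuracy depends first on keeping each beetle's reads separate. In theory, tags d edits apart tolerate k errors when 2k + 1 ≤ d, suggesting that four edits are safe. In practice, tags may carry more errors, indels erode their separation, and searches can match neighbouring sequence. The resulting mixtures can push consensus error from tenths of a percent to a few percent.

Demand both indexes within two edits each, with a separate primer tolerance. After quality and length filtering, 30 reads is the floor and 100 or more is the target. For beetles below the floor, try three edits, then resequence. Screen each read set for mixed taxa before drafting and polishing.

The depth at which accuracy levels off varies among pipelines. Locate it by repeatedly subsampling well-covered specimens at several depths and comparing the consensuses with independent references. The edit limits also have only limited support, from older chemistry. Verify them by reserving unused index pairs and keeping below the tolerance at which their share of reads climbs sharply.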